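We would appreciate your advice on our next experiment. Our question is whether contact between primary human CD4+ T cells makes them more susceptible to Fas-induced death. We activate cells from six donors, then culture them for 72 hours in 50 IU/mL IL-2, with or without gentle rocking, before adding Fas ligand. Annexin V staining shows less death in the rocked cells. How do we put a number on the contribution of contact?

Simply subtracting one death rate from the other could exaggerate the role of contact. Sensitivity to Fas depends on activation state, and your rocked cells may meet the ligand less activated. Even at your IL-2 dose, I would expect them to carry less CD25 and ICAM-1.

1. Prepare one activated culture per donor and seed it equally into identical rocked and unrocked plates.
2. Measure both proteins at seeding, at 48 hours and just before adding ligand. Take intensity over every live singlet, because positive fractions can conceal a decline.
3. Work out log2(rocked / unrocked intensity) donor by donor. This is the essential check, as the prediction has limited support and labs have had mixed results.
4. Keep ligand-free wells in both plates to establish that rocking breaks up aggregates without killing cells.
5. Block LFA-1 in additional unrocked wells to see whether limiting adhesion also protects them.

Should the log ratios be negative, describe the protection as arising from agitation, reduced contact and altered activation together, without assigning contact a percentage.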